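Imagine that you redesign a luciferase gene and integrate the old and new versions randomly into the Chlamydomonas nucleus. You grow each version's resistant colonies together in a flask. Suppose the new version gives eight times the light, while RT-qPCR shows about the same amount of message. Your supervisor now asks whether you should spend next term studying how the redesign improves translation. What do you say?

Say that the mRNA question is still open. Those flasks may contain mostly non-expressers, and RT-qPCR on such cultures can overlook a real transcript difference. How many clones express depends on the lab and construct, so find out. Assay about 160 individual clones per version against the parent, and record the fraction that glow. Retest each version's best five, pool equal cell numbers, and repeat the RT-qPCR on DNase-treated RNA. Then compare light and message in those top expressers, and pursue translation if the message still cannot account for the light.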